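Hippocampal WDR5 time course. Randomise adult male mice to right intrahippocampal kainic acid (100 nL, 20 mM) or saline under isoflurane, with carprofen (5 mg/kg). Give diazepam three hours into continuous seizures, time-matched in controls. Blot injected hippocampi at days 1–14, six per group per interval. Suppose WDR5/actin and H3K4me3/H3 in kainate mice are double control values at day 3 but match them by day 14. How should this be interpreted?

The straightforward reading is that kainate-induced status epilepticus produces a transient rise in hippocampal WDR5 and H3K4me3, present at day 3 and resolved by day 14.

Kainate kills neurons, so a falling denominator could in principle inflate the ratios. However, actin would have to halve relative to loaded protein to explain the WDR5 result, which is unlikely when surviving neurons and glia contain it in abundance. H3K4me3 is independently normalised to total H3, which accounts for the amount of chromatin loaded. Neuronal loss also persists to day 14, when both ratios are back at control values. Surgery, isoflurane, carprofen and diazepam are shared with time-matched controls and cannot account for the difference.

The straightforward reading holds, provided the doubling is consistent across the six mice per group. Record an early, reversible, roughly twofold increase in both measures in the injected hippocampus as a whole. Their parallel course fits WDR5's role in H3K4 methylation and identifies the first days after status epilepticus as the window for testing its function.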